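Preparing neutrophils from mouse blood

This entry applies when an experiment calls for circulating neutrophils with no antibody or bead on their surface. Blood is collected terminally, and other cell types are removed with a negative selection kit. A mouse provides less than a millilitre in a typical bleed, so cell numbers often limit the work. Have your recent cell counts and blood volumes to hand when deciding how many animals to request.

Neutrophils with platelets bound to them are recovered poorly, and slow spins clear only unbound platelets. Depleting platelets before the bleed may more than double the yield, but this is not well established, so validate it locally.

1. Stain blood for Ly6G and CD41. Omit depletion if double-positive events are rare, because there is little to gain. Also omit it if you need the donor's platelets or native complexes.
2. Under an approved protocol, inject anti-GPIbα at about 2 µg/g intravenously, several hours to a day ahead, so that few platelets remain to bind. Give pilot controls isotype antibody.
3. Handle mice gently, since they will bleed readily. Watch human FcγRIIA transgenics closely, since they risk shock or thrombosis.
4. Verify a platelet fall above 90% using CD41, because the injected antibody can mask GPIbα.
5. Count neutrophils before and after selection, because only the fraction recovered distinguishes reduced loss from higher blood counts.
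6. Compare purity, viability, CD62L, CD11b and assay performance with controls, because extra cells are useful only if they are healthy and unactivated.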